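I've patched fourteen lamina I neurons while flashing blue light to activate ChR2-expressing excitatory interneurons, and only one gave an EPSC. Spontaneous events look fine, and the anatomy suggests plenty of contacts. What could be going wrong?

First check that the light actually makes the interneurons fire. Healthy spontaneous events show that you can detect EPSCs, but say nothing about your stimulus. Record cell-attached from five or so ChR2-positive cells at your usual depth and flash rate, trying 1 to 10 ms pulses at roughly 1 to 10 mW/mm², measured at the slice. If they don't spike reliably, go whole-cell and measure the photocurrent. Small currents call for more light or better expression, meaning three to four weeks after AAV or two copies of a reporter allele. If you use CreER with an allele such as Ai32, allow at least three weeks after tamoxifen, since ChR2 builds up slowly and labelled cells may not fire earlier. The wait may differ in your line, so recheck spiking then.

If they fire well, my next suspect is that slicing has removed the connections. Many dorsal horn interneuron axons and lamina I dendrites run rostrocaudally, so transverse slices lose much of the circuit. Try parasagittal slices of 300 to 400 µm, choose cells below the damaged surface, and illuminate widely with a low-power objective. Add about 0.2% biocytin to the pipette so you can see whether negative cells kept their dendrites.

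Third, you may be sampling the wrong targets. Lamina I is heterogeneous, and projection neurons are only a small minority. If your anatomy concerns those cells, label them retrogradely from the lateral parabrachial nucleus and patch them specifically. Appositions also overestimate synapses, so check yours for VGLUT2 opposite a postsynaptic marker such as Homer.

Finally, the synapses could be weak or silent. Average 20 to 30 sweeps at −70 mV, spaced 15 to 20 seconds apart, then look for an NMDA current at +40 mV with a caesium internal and inhibition blocked. Adding 100 µM 4-AP can reveal weak inputs by boosting release, although it also recruits polysynaptic ones unless TTX is present.

I'd spend the next session on the spiking check and a few unlabelled lamina II neighbours. Good EPSCs there would validate release and point towards geometry or target choice. If identified targets remain unresponsive in an intact cord preparation, the functional connection is probably sparse.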